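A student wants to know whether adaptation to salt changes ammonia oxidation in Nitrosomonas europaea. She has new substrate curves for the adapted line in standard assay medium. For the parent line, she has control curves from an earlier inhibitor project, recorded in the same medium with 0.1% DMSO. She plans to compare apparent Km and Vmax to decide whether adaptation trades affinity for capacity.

Question 1. What must she do first?

She must measure the parent without solvent, alongside the adapted line at the same pH and temperature. DMSO at 0.1% can decrease both whole-cell parameters by approximately 10% to a third. A depressed parental baseline would make the adapted line seem to have gained Vmax and Km, mimicking the trade-off she is seeking.

Question 2. Could normal growth or a standard correction justify keeping the old curves?

Neither would, because kinetics can shift while growth is unaffected, and the size of the shift varies. Nitrosospira multiformis seems to respond more strongly than N. europaea, and results from different laboratories conflict. She has to test her own line.

Question 3. How could she show that the old controls are acceptable?

She should set a tolerance, split about four independent washed parental cultures, and record saturating curves with and without DMSO. For Km and Vmax separately, she takes the logs of the paired ratios, calculates mean ± t × SD/√n, and exponentiates. Both 95% intervals must lie entirely within her tolerance.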